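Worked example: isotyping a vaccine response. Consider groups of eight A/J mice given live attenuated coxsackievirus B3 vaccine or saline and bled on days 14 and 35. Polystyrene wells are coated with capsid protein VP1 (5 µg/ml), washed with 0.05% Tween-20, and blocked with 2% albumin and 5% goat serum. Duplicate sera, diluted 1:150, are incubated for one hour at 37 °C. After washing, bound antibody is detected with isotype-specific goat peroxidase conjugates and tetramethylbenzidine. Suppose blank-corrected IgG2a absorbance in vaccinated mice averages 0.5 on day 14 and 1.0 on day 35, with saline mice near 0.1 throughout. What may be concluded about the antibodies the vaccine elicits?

The first thing to weigh is whether the signal could be antibody sticking to the well regardless of VP1. Your saline sera put ordinary sticking near 0.1, although a live virus can also raise total IgG2a. To explain these readings, that background would have to rise roughly five- to tenfold despite blocking and detergent, and keep climbing through day 35, when bystander activation should be subsiding. A specific response fits much better, and wells coated with an unrelated protein would confirm it.

The method also assumes that the conjugate recognizes your strain's immunoglobulin. That can fail in C57BL/6 mice, which make IgG2c instead, but A/J mice do make IgG2a. Finally, isolated VP1 on plastic lacks some epitopes of the assembled capsid and exposes others that are normally buried. This limits claims about neutralization without undermining the binding result.

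You can conclude that the vaccine elicits class-switched, VP1-reactive IgG2a, detectable by day 14 and stronger by day 35. This is consistent with Th1-type help, though claiming a bias requires the other isotypes. Doubled absorbance at one dilution may reflect more antibody, higher avidity or both, so it does not establish a doubled titre, and protection would need its own test.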